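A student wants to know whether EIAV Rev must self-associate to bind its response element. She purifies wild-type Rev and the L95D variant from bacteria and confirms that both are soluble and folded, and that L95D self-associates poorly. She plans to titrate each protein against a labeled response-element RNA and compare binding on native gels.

**When does L95D give a misleading answer?** It misleads in cellular export assays. Because it also loses nuclear localization, it fails even on RNAs that tolerate weak multimerization, typically short ones. Those assays need L95D with a C-terminal SV40 nuclear localization signal, or the milder E109K.

**Does that concern apply here?** No. Purified protein meets RNA in a tube, so there is no nucleus to reach.

**How should she proceed?** She should run the titrations with plain L95D as planned, include a protein-free lane, and compare the fraction of RNA bound at each concentration.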